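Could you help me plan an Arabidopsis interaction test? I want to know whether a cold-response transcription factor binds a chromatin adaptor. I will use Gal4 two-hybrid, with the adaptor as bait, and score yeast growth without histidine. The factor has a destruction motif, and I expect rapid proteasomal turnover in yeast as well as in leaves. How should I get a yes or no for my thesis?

The usual approach is to read an empty selective plate as a no, but a rapidly destroyed prey may never accumulate enough to report binding. A missed interaction is known for Tco89 and unstable Rts3 in the NMY51 split-ubiquitin system, where plates containing MG-132, DMSO and SDS reveal a signal. For your plant protein in Gal4, treat this as a risk and test whether the recipe transfers.

Start on ordinary plates and accept a clear, controlled positive. If the pair is negative, prepare selective and growth-control SD agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Spot the pair and control preys on these, on plain plates and on plates with only DMSO and SDS. Score after three days at 30°C, and immunoblot both fusions.

Growth specific to your pair and to the full mixture, together with more transcription factor, supports masking by degradation. Growth of the negative control on selection indicates background. If nothing grows on selection and the factor has not accumulated, write "unresolved" and move to an independent binding assay.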